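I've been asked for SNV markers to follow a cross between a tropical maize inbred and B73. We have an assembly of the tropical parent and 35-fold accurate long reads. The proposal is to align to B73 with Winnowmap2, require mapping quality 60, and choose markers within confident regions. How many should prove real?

Every departure from the baseline will become a candidate. That makes me uneasy, because anything ordinary that the baseline fails to describe can then outnumber the real finds. Crystallographers get this when searching for bound molecules as departures from an average map: floppy protein loops vary between crystals and flood the hit list.

My baseline is B73, and what it fails to describe is DNA peculiar to the tropical parent. Those reads will land on related repeats, some at quality 60. The mask only limits where I look. Perhaps half my candidates could be false, wasting assays. Being diploid won't save me, since this can cost more than polyploidy.

I'll start with minimap2. Despite their tie in humans, I expect lower F1 from Winnowmap2 here, though the evidence is thin and may favor minimap2. I'll score both against assembly-derived variants. Before ordering assays, I'll simulate 10-fold and 30-fold reads from the tropical assembly and rerun with only those originating mostly in one-to-one regions. If I'm right, precision should rebound and stop falling with depth.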